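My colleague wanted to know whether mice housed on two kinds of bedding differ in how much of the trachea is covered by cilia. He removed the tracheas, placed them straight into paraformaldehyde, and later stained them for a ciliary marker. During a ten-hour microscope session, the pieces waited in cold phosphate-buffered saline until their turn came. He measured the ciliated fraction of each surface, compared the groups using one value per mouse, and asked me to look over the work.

His procedure is sound. Ten hours in cold, glucose-free saline would worry me if he were measuring beating in living trachea. That work needs a warm bath with potassium and glucose, plus controls matched for time, because frequency drops without glucose and creeps upward with it. But these tracheas were fixed immediately. Their cilia were preserved before the wait began, and stained area does not depend on continued beating. Cold phosphate-buffered saline is a normal holding solution for such specimens. He can report the coverage comparison as it stands.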